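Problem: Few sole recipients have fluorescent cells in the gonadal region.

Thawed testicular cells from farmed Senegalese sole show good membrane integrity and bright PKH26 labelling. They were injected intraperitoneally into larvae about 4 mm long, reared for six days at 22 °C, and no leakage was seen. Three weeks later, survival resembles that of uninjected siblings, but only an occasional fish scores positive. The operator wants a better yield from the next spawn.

The usual first response is to inject more cells, or to try even younger fish to get ahead of immune rejection. Neither addresses the likeliest cause, which is that these recipients were already too young. Inject when metamorphosis is just beginning. Expect about one positive in four then, and at best about one in ten from pelagic larvae or those finishing metamorphosis. A short receptive period in the gonad is a possible explanation.

To correct the timing, schedule the next session for 10 days after hatching at 22 °C, or later in cooler water. Inspect larvae daily beforehand and pick those near 5.2 mm that are starting to transform. Keep fish whose eye has just begun to migrate, and leave out any that have fully settled. Waiting these few days has no evident survival cost.

Confirm the fix by leaving the cell preparation and dose unchanged. After three weeks, divide positive larvae by larvae examined, using uninjected siblings to rule out autofluorescence. The best day is only loosely established, so try neighbouring days if yield stays low.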